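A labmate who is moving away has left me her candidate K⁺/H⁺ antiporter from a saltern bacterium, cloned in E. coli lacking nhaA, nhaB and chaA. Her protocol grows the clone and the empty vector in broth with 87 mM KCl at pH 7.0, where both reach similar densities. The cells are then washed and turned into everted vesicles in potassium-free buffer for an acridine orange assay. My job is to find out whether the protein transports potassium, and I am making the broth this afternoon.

Does the KCl matter here? It would if I were scoring alkaline growth, because added potassium lets the empty vector grow at pH 8.0, and I would then omit it. These cultures, though, are grown at pH 7.0 simply to supply membranes. I want both strains to thrive, and the medium is washed away before I measure anything. I will make her broth as written, then add sodium-free KCl to the energised vesicles and compare dequenching between the clone and the vector.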